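Dear student,

In the neocortex of a G42 reporter mouse, fluorescent neurons fire fast, narrow spikes. In piriform cortex, the same transgene lights up slower cells with broad spikes. A label's reputation extends only to the places where someone has examined what it marks. Now to your project.

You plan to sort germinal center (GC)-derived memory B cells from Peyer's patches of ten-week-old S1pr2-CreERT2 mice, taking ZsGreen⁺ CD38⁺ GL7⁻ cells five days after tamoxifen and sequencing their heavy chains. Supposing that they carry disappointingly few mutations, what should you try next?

You too are letting one transgene vouch for identity, so any other population expressing it joins your sample. After protein immunization, this driver can also label activated cells that become memory without entering a GC, sometimes half the total. They would dilute your mutations. Labs' results differ, and the proportion in gut needs checking.

Don't count on later tamoxifen, which can label a similar mixture. Isotype gates lose genuine GC progeny, and antigen bait can favor the contaminants. Instead, cross in Vav-tTA and tetO-H2B-mCherry, so that under doxycycline each division halves the red signal. Start doxycycline three days before tamoxifen, then sort mCherry-low and mCherry-high memory separately, using each mouse's GC and follicular cells as references. If dilution explains your result, the low fraction should carry more mutations.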